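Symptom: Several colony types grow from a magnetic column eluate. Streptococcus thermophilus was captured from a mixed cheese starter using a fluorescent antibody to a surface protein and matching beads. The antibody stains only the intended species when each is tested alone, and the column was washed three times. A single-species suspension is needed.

Likely cause: Other species are clinging to the labelled cells, so further washing is unlikely to help.

Fix: After antibody and bead binding, wash away any serum, which inhibits trypsin. Incubate the cells in 0.25% trypsin-EDTA for 15 minutes at 37 °C, then load the column. This can detach the neighbours while sparing fluorescence and magnetic retention.

Check: Tolerance is not established for every antigen, so run an undigested portion alongside and shorten the treatment if target yield falls. Confirm purity by plating and sequencing.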